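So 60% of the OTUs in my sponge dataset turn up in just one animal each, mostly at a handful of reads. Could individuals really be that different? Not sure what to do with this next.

Probably not that different. Sponges do vary between individuals, but a tail of tiny OTUs confined to one sample is common in amplicon data. The likeliest source is sequencing error and chimeras, especially if you clustered with QIIME 1 uclust, followed by real but rare organisms, including seawater bacteria caught during filtering, that you detect only by chance. Reagent contamination may add a few more.

First work out what share of the reads these OTUs hold. If it is only a percent or two, they say little about how different the animals are. Then compare their sequences with the abundant OTUs in the same sample. Close relatives of a much commoner sequence suggest errors, while two halves matching different parents indicate a chimera. Matches to your seawater samples or typical plankton such as SAR11 suggest food or transients, and enrichment in blanks points to contamination. If you ran a mock community, a similar tail there is good evidence of artefacts.

I would reprocess the raw reads with DADA2, removing primers first, starting with maxEE at 2, learning errors separately for each run and removing chimeras. Screen with decontam if you have blanks. You can cluster the resulting variants at 97% if you want to keep OTUs. If you only have the table, a reasonable starting filter for composition analyses is at least ten reads in total and presence in two animals, though I would retain anything abundant in a single sponge. Don't raise the cutoff just to make a mock show its expected richness, as that can strip real rare taxa from the sponges.

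Next, compare Bray-Curtis ordinations at even depth before and after filtering. If the pattern holds, the tail is not driving your conclusions and you can move on. Avoid Chao1 and be wary of presence/absence distances, since both are sensitive to rare sequences.

To test individuality directly next time, extract three separate tissue pieces from each of several animals, rinsed in sterile seawater, and sequence ambient water and blanks alongside. Real individual differences will recur across pieces of the same sponge.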